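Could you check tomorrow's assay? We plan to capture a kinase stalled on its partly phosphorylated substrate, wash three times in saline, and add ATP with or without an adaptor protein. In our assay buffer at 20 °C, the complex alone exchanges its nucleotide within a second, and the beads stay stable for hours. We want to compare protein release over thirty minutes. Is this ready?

Washing before a functional assay always makes me ask what small passenger might be lost, since weak binders leave while proteins stay together. With stalled aPKC–Par6–Lgl, washing probably removes ADP, letting ATP skip a slow, regulated exchange and making the regulators seem unnecessary. That complex needs reloading with ADP and magnesium.

But skipping a step only matters if the step takes appreciable time. Your complex exchanges nucleotide within a second unaided, so an empty pocket gives it a negligible head start on a thirty-minute measurement.

Go ahead without preloading. Add ATP with and without the adaptor to the washed beads, normalize retained kinase to substrate and to time zero, and compare the curves.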